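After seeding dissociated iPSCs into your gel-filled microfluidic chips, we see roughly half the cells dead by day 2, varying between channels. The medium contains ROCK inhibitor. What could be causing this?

My best bet is that the cells get too little ROCK inhibitor in the first hours, followed by too little fresh medium. Some death after dissociation is normal, but differences between channels point to loading or feeding. I'd consider these causes in order:

1. The inhibitor may be reaching the cells late. If it is only in the medium, it has to diffuse through the gel while the death response is already starting. Include 10 µM Y-27632 in the harvest medium and gel mix, and pretreat the culture for an hour.
2. Medium exchange may be poor. Channels hold very little, and bubbles or gel in the feeding lanes can starve individual ones. Check that each flows, feed once or twice daily, and limit evaporation with a humidified dish.
3. Loading may be stressing the cells or distributing them unevenly. They settle and deteriorate while waiting, and sparse iPSCs survive badly. Start above 90% viability, mix small batches, inject slowly and finish within about ten minutes. Add medium as soon as the gel sets, since tiny volumes dry quickly.
4. The gel may be unsuitable. Collagen alone and inert gels support single iPSCs poorly, so try adding laminin or Matrigel. Check neutralisation for collagen, or reduce light exposure if you photocrosslink.

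To separate these in one run, load chips with and without inhibitor in the gel, record the loading order, and put thin drops of each mix in an ordinary well. Stain replicates for live and dead cells at 2, 24 and 48 hours. Rescue by inhibitor in the gel confirms the first cause. Early death that worsens with loading order suggests handling, while later death far from the medium, with healthy drops, suggests supply. If the drops die equally, suspect the gel, the harvest or the medium.

Sparse cells in Matrigel with albumin-free E8 can die despite Y-27632, so if that is your setup, add 1% serum albumin alongside it for the first day. The benefit varies between labs, so check it in drops with and without albumin. If losses persist, replace Y-27632 with CEPT or CloneR2, or load clusters of about five to ten cells, which survive much better, provided your experiment allows it.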